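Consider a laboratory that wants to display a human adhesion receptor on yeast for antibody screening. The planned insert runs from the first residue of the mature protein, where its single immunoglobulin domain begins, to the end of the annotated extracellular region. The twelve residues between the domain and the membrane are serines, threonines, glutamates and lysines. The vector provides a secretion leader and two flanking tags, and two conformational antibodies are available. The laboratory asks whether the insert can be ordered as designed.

The stalk is entirely polar, and the insert starts at the mature protein. An annotated ectodomain needs trimming trials when it carries hydrophobic residues outside the fold, such as a membrane-proximal stretch or a native signal peptide. These can dim both tags and nearly abolish conformational binding, probably by causing retention inside the cell. Neither is present here, so order the insert as designed. Induce the cells, stain both tags to measure display, and use the two antibodies to assess folding, with uninduced cells defining the background.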